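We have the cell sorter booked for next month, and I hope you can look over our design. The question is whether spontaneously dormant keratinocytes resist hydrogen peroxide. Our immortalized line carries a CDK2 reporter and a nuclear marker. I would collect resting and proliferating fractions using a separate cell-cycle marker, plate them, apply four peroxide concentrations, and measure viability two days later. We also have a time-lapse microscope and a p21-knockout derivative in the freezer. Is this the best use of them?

I would trade the sorter booking for microscope time. Peroxide can turn much of your proliferating fraction quiescent after you have plated it, and an endpoint assay will count those survivors as proliferating cells. With half converting and gaining full protection, a true advantage of 40 percentage points would read as 20.

Film unsorted keratinocytes at 12-minute intervals, starting 16–24 hours ahead of peroxide and continuing for about two days beyond it. Track the reporter's cytoplasm-to-nucleus ratio through every division.

The decisive step is to label each family, meaning a cell present at dosing plus its progeny, by its full history. Families with little CDK2 activity at dosing are prior resters. Active families that subsequently turn it off are converters. Those active up to death or the movie's end are persistent cyclers. For converters, try a ratio that sinks under 0.6 without mitosis, or daughters that remain no higher than 0.5 from the third hour after anaphase. Check these limits against untreated keratinocytes, and fix your handling of split-fate sisters in advance.

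A cell is dead when its nucleus condenses without division, and a family is dead when nobody remains. At each concentration, show Kaplan–Meier survival and the percentage of families for all three labels, together with the simple resting-versus-proliferating comparison. As that endpoint rewards division, recalculate with daughters weighted one half and granddaughters one quarter.

Peroxide may kill quickly, and rapid victims will land among the persistent cyclers by default. To avoid overstating protection, choose one time point after the bulk of conversion, label only cells alive then, and compare their later fates. Discount any last-moment reporter fall in dying cells.

Thaw the knockout too, and confirm that it lacks spontaneous quiescence. Give both genotypes peroxide and vehicle. If resting protects, the knockout's disadvantage should grow under peroxide. Treat that as supporting evidence, because p21 does more than arrest cells. Whether survivors ever repopulate the dish requires a longer experiment.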